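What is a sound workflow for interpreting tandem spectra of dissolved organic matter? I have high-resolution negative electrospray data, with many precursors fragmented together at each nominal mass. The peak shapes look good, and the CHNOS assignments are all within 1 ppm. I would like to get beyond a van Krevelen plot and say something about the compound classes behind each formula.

A single peak can hold any compositions lying within roughly m/R of one another, about 1 mDa at m/z 300 and resolving power 300,000. Good shape and accuracy therefore leave room for unresolved P, Cl or F ions, especially under CHOS assignments. Keeping only losses that fit your formulas conceals them and may inflate the sulfur signal. Let the fragments challenge the formulas first.

Start by recalibrating with the predictable CO₂ and H₂O losses, and leave peaks without formulas in your lists. Next, compile a large loss library, preferably thousands of entries, from negative-ion reference spectra. Record each loss's formula and compound classes. It must cover phosphorus and halogens even though your assignment did not.

For every singly charged pair in a window, subtract the measured product m/z from the measured precursor m/z. Search the library at ±0.2 mDa, tuning that tolerance to your standards.

Now comes the essential step. Before any filter runs, tabulate which matches agree with each formula and which conflict. Expect roughly two thirds or more of sulfur-loss matches on CHOS precursors, and the great majority of nitrogen-loss matches on CHNO precursors. Estimate coincidence by changing the tolerance and searching decoy losses. Ions that hardly fragment should collect few hits.

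Where P, Cl or F losses keep appearing above chance, mark the peak as possibly mixed or misassigned and rerun the assignment with those elements. Look for confirmation at higher resolution or in isotopologues, such as ³⁷Cl at +1.9970 Da and about 32% per chlorine. Seeing ³⁴S supports sulfur without ruling out other occupants.

Finally, give each consistent precursor a profile of putative class proportions. CO₂ and H₂O losses are barely diagnostic, and stronger peaks gather more matches, so compare similar abundances.

The evidence for hidden ions is narrow and unvalidated by spiking, so their prevalence is unknown. Hits establish neither parentage nor structure, and a weak or fragmentation-resistant precursor with few hits remains untested.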